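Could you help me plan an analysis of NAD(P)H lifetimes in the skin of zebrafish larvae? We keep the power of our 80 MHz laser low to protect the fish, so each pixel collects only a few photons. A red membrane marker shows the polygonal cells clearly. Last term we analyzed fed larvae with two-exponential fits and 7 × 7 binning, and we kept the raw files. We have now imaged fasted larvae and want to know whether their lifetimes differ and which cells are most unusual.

Reprocess both groups with one fit per cell. In dim retinal images, pooling photons this way gives longer mean lifetimes than local binning, possibly because it reveals a poorly sampled slow tail. If your fish behave similarly, comparing new cell fits with last term's numbers could create or hide a fasting effect. Results differ among labs and may not transfer to skin, so the plan includes a direct check.

Start by segmenting the membrane channel, smoothing only that image. Align the NAD(P)H channel using shared features and transfer the mask. Remove cells cut by the frame and exclude one-pixel borders, then add the raw decays inside each cell.

Fit each decay containing at least 300 photons with two exponentials by maximum likelihood. Normalize the amplitudes to sum to one and report τm = a₁τ₁ + a₂τ₂.

Next, measure the offset by subtracting each image's 7 × 7 result from its average cell τm. Do this in both groups, because the gap can depend on brightness and may vanish with ample photons. Good residuals cannot substitute for this comparison. Randomly discard photons until the cell decays match your binned counts, then refit. A drop in τm supports the photon explanation. Repeat with Bayesian fitting to learn how much the estimator matters.

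To identify unusual cells, convert each decay h(t) into phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω = 2π × 80 MHz. Individual fit components, including the amplitude you might call the bound fraction, can remain unreliable after pooling, so interpret them only as image averages.

Confirm that cell values agree across repeat acquisitions and, if available, opposite scan directions. Agreement should survive a one-pixel mask shift and collapse after a 90° rotation. Base your sample size on variation between larvae.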